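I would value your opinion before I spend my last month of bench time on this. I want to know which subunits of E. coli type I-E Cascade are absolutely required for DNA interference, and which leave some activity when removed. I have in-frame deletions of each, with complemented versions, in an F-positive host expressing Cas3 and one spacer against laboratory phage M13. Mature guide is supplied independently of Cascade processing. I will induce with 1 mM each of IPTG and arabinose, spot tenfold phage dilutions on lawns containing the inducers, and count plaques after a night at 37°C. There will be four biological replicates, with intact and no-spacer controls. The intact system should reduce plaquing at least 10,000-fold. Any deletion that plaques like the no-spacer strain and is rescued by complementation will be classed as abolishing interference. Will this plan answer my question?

Several possible ambiguities are already covered. In-frame deletions and complementation address effects on neighbouring genes, while supplying mature guide separates a subunit's role in interference from its role in processing. Loss of the F pilus would mimic protection, but it would not explain a deletion that plaques freely. Strong induction gives weakened complexes a favourable chance to act, and the intact control shows that the spacer works.

The harder issue is what a normal plaque count means. You want to distinguish no activity from some activity, and a 10,000-fold range looks ample for that. But does the count fall in proportion to interference? A plaque records that an infection spread far enough to become visible. M13 replicates its DNA rapidly and is continuously released from living cells, so a weakened Cascade could destroy some phage DNA and still be outrun. Once an infection is established, modest losses in later rounds may change the plaque's size or turbidity without changing the count.

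A deletion with real residual activity could therefore plaque just like the no-spacer strain. Complementation would restore protection, all four replicates would agree, and you would classify the subunit as absolutely required. The large effect of the intact system does not help here, because it says nothing about how much activity is needed before plaques begin to disappear. Reduced plaquing would be informative, but your central conclusion rests on the opposite result.

I am fairly confident that this plan identifies subunits needed for protection against M13, but it cannot establish that interference is abolished. I would run the spots once, then spend the month measuring loss of a low-copy plasmid carrying the same protospacer and PAM, over many generations of induction without selection. Slow destruction can accumulate into a visible difference there. Include a matched plasmid lacking the target in each strain, so that ordinary instability is not mistaken for interference. Class target-specific loss as residual activity, and describe the remaining deletions as having none detectable within that assay's limit.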